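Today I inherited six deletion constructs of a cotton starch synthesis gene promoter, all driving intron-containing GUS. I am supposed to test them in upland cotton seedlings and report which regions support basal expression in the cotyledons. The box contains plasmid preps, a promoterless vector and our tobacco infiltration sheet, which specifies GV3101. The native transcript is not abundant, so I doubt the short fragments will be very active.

My biggest decision is the strain. Following the tobacco sheet could cost me about nine tenths of the available signal, and I might then call a short fragment dead when it is merely weak. LBA4404 should give around ten times as much as GV3101 and four times as much as EHA105, so all seven plasmids go into LBA4404. Those ratios have little replication behind them, but I can check by running the full-length construct in each strain.

The price is more wound-responsive transcription. If this were a question about stress regulation, I would settle for EHA105 with Tween. Here I mainly need sensitivity.

I'll bring the bacteria to an OD600 of 0.8–1.0 in half-strength MS at pH 5.8, containing 3% sucrose and 165 µM acetosyringone. After a brief degassing, I'll add 0.01% Tween 20 and treat all seedlings identically. That recipe is tuned for EHA105, so I need to confirm it in my strain. Silwet L-77 at 0.03–0.05% stays on the shelf unless signal is inadequate, since it adds stress too.

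For timing, I'll sample the full-length and weakest constructs on days three, four and five, then pick the day with healthy cotyledons and the clearest gap between the weak construct and background.

Each construct needs at least three separate seedlings, as slices of one cotyledon only tell me about technical variation. My net activity will be 4-MU per minute per milligram of protein, less the LBA4404 promoterless value. The intron takes care of bacterial GUS expression.

Finally, I'll run qRT-PCR for the wound marker GhWRKY40, normalize to GhUBQ7 and calculate 2^(−ΔΔCt) for inoculated versus untreated seedlings. If activity drops where a deletion removes W-boxes or other defense motifs, I'll repeat that pair with EHA105 and Tween before calling the region a basal element.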